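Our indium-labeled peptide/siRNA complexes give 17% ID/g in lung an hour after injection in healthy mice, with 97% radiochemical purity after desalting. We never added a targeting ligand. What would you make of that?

My best bet is that the complexes are aggregating, during desalting, in the vial or on contact with blood, and lodging in lung capillaries, the first bed they meet after a tail vein injection. I wouldn't read 17% ID/g as targeting yet. The 97% purity tells you that the indium is bound, but nothing about particle size.

The next possibility is that cationic complexes are sticking to pulmonary endothelium, which can give real delivery without a ligand. If the label is on the peptide, you could also be following peptide that has shed its siRNA. Free indium fits poorly, since it binds transferrin and would give high blood activity too.

The quickest check is a mock preparation with nonradioactive indium, measured by DLS before and after labeling, after desalting and after your usual wait before injection. Measure zeta potential too. Then incubate labeled complexes in 50% mouse serum for 30 minutes at 37 °C, spin at about 2,000 g for five minutes, and compare pelleted counts with a buffer control.

If desalting adds a micron peak while the main one stays well below 200 nm, pass the pool through a 0.22 µm PVDF filter and calculate the dose from the filtrate. Check size, recovery and RNA retention on the mock, since your complexes may stick to the membrane. To limit growth during preparation, desalt into 10 mM HEPES with 5% glucose, keep the complexes dilute, or label first and assemble last. If they clump only in serum, lower the peptide to siRNA ratio or add PEG, checking on a gel that the RNA stays bound. If they remain small but strongly positive, endothelial binding becomes likelier, and reducing the charge should reduce uptake.

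In the next animals, compare the original and improved preparations at about 10 minutes, one hour and four hours, including blood, liver and spleen. Lung activity that falls as liver rises fits temporary trapping. If it remains ambiguous, lung sections with fluorescent siRNA should distinguish clumps from an even vessel lining, though claiming delivery would take knockdown.

Also calculate uptake per organ. Mouse lungs weigh about 0.15 g, so this is only around 2.5% of the dose, and the liver may hold far more.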